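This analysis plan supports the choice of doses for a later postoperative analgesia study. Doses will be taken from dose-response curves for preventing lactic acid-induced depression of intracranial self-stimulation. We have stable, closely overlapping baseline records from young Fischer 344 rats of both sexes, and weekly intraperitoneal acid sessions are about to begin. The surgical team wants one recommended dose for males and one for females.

Calibrate the acid within each sex before estimating doses, because a milder challenge can make a drug look more potent. Pilot ascending concentrations at 1 ml/kg until both sexes show similar, partial reductions in maximal response rate. Expect about 1.8% for females and 5.4% for males, although mixed findings across laboratories make local confirmation essential. Avoid 5.4% in females, since thin evidence suggests near-total suppression with recovery incomplete after two weeks. Require original baselines before every retest. Fit dose-response curves separately by sex, and report each dose with its acid concentration.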